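Whenever cells multiply under a handicap, any that escape it leave more descendants. A Pseudomonas fluorescens mutant that overproduces biofilm matrix forms wrinkly colonies, yet two days of growth can yield a sizeable smooth minority, probably because further mutations spare those cells the expense. Growing a stock can change what it contains.

Exercise.

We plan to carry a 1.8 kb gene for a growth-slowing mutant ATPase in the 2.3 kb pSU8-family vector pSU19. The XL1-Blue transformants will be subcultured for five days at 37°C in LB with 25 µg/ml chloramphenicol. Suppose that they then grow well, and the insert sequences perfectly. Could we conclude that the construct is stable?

Solution. A costly construct is being copied for many generations, and only part of it inspected. Any change that helps its carriers will spread, wherever it lies. The ATPase corresponds to the expensive matrix, but here no colony shape is known to announce the winners. Healthy growth and a correct insert could make an altered plasmid pass for a harmless, stable one.

So the conclusion would be premature. With burdensome inserts in these vectors, even 25 µg/ml chloramphenicol can select plasmids that have gained the host's mobile element IS10 just upstream of the resistance gene, cat, probably increasing resistance. The insert stays intact. Separate it from the backbone with enzymes that do not cut IS10, and look for a backbone of 3.6 kb instead of 2.3 kb. Both bands together indicate a mixture. To reduce the risk, use about 10 µg/ml from transformation onwards, having confirmed that this stops untransformed cells, and keep passages few.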